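Can a stopwatch change the length of a race? In cell biology it can. One popular system displays the stages of cell division using four glowing proteins, and one of them, attached to a DNA-packing histone, can slow the cells' proliferation, possibly by upsetting their chromosomes.

Neuroscientists can err the other way. The fluid-filled electrode used to record from a neuron gradually strengthens certain of its connections, perhaps by rinsing away a natural restraint. In both fields, observing a living thing amounts to treating it.

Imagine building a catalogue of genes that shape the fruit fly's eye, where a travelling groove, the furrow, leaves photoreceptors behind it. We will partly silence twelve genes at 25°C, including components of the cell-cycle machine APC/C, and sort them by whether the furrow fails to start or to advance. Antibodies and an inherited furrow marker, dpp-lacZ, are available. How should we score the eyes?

An inherited marker, like the histone or electrode, is present during the action and so has a chance to join in. Unlike theirs, its influence may surface only in weakened tissue, so testing healthy flies is insufficient. With APC/C partly depleted, dpp-lacZ can erase a furrow that would otherwise start and falter. The reason is uncertain, and the other genes may or may not be vulnerable, but some entries could land in the wrong column.

Sort the genes using marker-free larvae. Stain fixed tissue for the neuronal protein Elav: photoreceptors at the middle of the rear edge mean that the furrow started. Read Dpp signaling with an antibody to phospho-Mad. Before adopting dpp-lacZ for any gene, compare silenced and unsilenced siblings with and without it, and require an unchanged defect that still has room to worsen.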